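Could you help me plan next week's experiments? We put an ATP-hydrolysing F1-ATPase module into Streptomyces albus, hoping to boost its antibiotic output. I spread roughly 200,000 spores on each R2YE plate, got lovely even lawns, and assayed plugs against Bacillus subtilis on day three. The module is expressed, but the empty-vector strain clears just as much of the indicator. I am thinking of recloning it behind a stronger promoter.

Lower the inoculum before you reclone. Dense lawns can induce antibiotics on their own, probably by starving the cells, so your control may be masking the module's effect.

1. Compare both strains at 10³ viable spores per plate, keeping the agar volume constant.
2. Run 10⁴ and 10⁵ alongside to check for a density effect, since the evidence is thin and differs among labs.
3. Assay at 72 hours, and confirm independently wherever growth is reliable and control zones stay small.
4. Run LC-MS before declaring failure, because matching zones can conceal different yields.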